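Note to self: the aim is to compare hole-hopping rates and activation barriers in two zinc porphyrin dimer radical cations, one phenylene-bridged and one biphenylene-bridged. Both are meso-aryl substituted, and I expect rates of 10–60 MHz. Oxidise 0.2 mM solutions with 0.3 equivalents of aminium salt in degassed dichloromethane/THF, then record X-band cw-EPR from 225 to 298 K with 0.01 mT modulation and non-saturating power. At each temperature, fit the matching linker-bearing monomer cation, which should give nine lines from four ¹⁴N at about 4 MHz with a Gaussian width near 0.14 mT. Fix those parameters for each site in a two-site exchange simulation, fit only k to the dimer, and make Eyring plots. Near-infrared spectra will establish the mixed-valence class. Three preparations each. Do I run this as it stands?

The acquisition looks sound. Modulation at 0.01 mT is far below the linewidth, and 0.3 equivalents leaves little dication or spare oxidant. The excess neutral porphyrin can also exchange holes with the cation, but even assuming a diffusion-limited 10¹⁰ M⁻¹ s⁻¹, 0.14 mM gives only about 1.4 × 10⁶ s⁻¹, well below your expected rates. THF binds zinc as well as dissolving it, so your barriers will belong to the ligated species, but that applies to both dimers and their monomers.

The oxidant also supplies a counterion. Ion pairing may contribute to both barriers, which is acceptable in a matched comparison. If the salt is the common hexachloroantimonate, though, it can release chloride, which could bind one zinc and make the sites inequivalent. That is only a possibility, but it is cheap to avoid.

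The meso-aryl groups and linkers do more than hold the molecule together, because their protons couple to the hole. A Gaussian width of 0.14 mT, about 3.9 MHz, is probably largely unresolved hyperfine structure from these and the pyrrole protons. When the hole hops, it changes proton environment just as it changes nitrogen environment. That part of the width therefore narrows, by up to √2 in the fast limit, whereas a fixed Gaussian applied to the simulated spectrum cannot.

Would that matter here? Taking the width as peak to peak, the proton offsets between sites have a spread of about 2.8 MHz, or 1.7 × 10⁷ rad/s, which lies inside your expected range of k. Their averaging should therefore change across the temperature series. With k as the only free parameter, it risks absorbing the mismatch, bending the Eyring slopes differently for the two bridges. Three preparations would reproduce that bias, and near-infrared spectra would not reveal it.

Record the series as planned, using a chloride-free salt such as the hexafluoroantimonate, but change the fit. Represent the monomer's unresolved width as proton couplings or a distribution of independent site offsets inside the exchange calculation, keeping only the residual broadening fixed. I am confident this is the better model, though less sure how far it will move the barriers.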